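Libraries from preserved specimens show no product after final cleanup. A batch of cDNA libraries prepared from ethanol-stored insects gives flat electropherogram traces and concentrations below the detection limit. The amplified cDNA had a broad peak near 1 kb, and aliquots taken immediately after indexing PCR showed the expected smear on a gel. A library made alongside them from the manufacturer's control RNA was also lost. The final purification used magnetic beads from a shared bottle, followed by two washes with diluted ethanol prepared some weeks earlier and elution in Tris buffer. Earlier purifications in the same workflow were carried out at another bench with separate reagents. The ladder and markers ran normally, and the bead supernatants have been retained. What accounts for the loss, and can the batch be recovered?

The libraries were lost in the final cleanup, most likely because the old wash ethanol had become too weak and eluted the DNA. The post-PCR smear and the lost control clear the specimens of blame. The other main candidate is failed binding, caused by deteriorated or poorly mixed beads or too low a bead ratio.

The retained supernatants will distinguish these. Purify part of one with trusted beads and run it on a chip. A library smear means binding failed, and the batch is recoverable. An empty supernatant points to the washes. To confirm, clean up some DNA ladder using each combination of suspect and trusted beads with old and fresh ethanol.

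If binding failed, add good beads at about one original PCR volume, since the supernatant already contains PEG. Wash twice with fresh 80% ethanol, dry briefly and elute in Tris. Repeat at the kit's ratio if adapter dimers remain. Should you still have the original beads, also try eluting them again for ten minutes at 37 °C, as overdried pellets release DNA poorly.

If the library went into discarded washes, reamplify any leftover post-PCR aliquots for four to six cycles with P5 and P7 primers. Failing that, remake the libraries from the amplified cDNA, which avoids using more specimens. Try the control first, and from now on dilute the ethanol on the day.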